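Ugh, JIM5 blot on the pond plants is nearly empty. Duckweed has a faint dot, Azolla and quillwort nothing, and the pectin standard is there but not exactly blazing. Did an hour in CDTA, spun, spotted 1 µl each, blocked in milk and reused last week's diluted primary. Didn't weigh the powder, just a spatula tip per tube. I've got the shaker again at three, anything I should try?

Make fresh primary for three o'clock. The weak standard makes the reused JIM5 my first suspect, with too little extracted pectin next.

1. Before then, spot some secondary onto a membrane scrap and add substrate. If that is weak, replace the substrate or secondary, and check it is anti-rat.
2. Weigh about 10 mg of finely ground dry material, ideally alcohol-insoluble residue, into 300 µl of 50 mM CDTA near pH 7. Shake for two hours, spin and keep the pellets.
3. Spot old and new extracts neat, 1:5 and 1:25 beside fresh pectin standard, since CDTA can interfere with binding. Dry for at least an hour, or overnight.
4. Probe duplicate strips with fresh JIM5 at 1:10 and last week's solution for 90 minutes. Milk is fine for blocking.

If fresh antibody restores the standard, the old primary was at fault. If only the new extracts light up, it was loading or extraction.

Should Azolla and quillwort stay blank beside a strong standard, extract the pellets with 50 mM sodium carbonate, then 4 M NaOH containing 0.1% sodium borohydride. Quillwort's relatives, the spikemosses, release pectin mainly in NaOH rather than CDTA, though your plants may differ. Probe both new extracts with JIM5, which can still bind after alkali, and with LM19 if available, as it suits de-esterified pectin better. JIM5 prefers partly esterified homogalacturonan, so a blank does not mean no pectin. Duckweed may stay modest anyway, because much of its pectin is apiogalacturonan.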